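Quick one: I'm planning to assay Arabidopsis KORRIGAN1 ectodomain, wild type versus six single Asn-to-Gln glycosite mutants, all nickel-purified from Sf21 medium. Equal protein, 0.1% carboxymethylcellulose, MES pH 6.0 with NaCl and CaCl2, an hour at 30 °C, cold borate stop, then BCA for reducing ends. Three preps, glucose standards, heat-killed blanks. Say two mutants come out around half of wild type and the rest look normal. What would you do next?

Your blanks cover the main chemical worry, since BCA responds to protein as well as reducing ends. With equal protein in each matched blank, that signal subtracts out.

I'd also consider whether the two mutants lose activity during the hour, since glycans can stabilise proteins. To halve the product through decay alone, they would need a half-life of roughly half an hour. That seems unlikely at 30 °C and pH 6 with calcium and substrate present, for proteins that retain their other glycans and have already survived secretion, days in culture at about 27 °C and purification. Unequal purity could also contribute, but it would take a consistent twofold shortfall across three preps, which a gel would readily show.

I'd take the result as showing that those two substitutions roughly halve specific activity, while the other four are individually dispensable in this assay. Next, I'd ask whether the glycan or the asparagine itself matters. Confirm that both sites are occupied in wild type by glycopeptide mass spectrometry, then remove each glycan independently by changing the sequon's Ser or Thr to Ala. If those mutants also fall to half, make the double mutant, measure progress curves and substrate dependence, and test complementation in kor1 plants.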